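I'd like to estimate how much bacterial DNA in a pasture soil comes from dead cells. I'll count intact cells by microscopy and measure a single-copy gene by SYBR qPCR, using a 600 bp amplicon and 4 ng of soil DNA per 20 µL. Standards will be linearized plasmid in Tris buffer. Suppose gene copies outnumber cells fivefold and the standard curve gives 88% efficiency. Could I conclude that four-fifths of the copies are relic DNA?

Your argument rests on the gap between two methods, and one of them is calibrated on material far cleaner than the specimen. Whenever a reference responds more weakly than the specimen does, the specimen reads high, and the surplus can pass for a discovery.

Here the reference is a trace of plasmid, while the soil wells carry 0.2 ng/µL of DNA. If the plasmid needs more cycles to reach threshold from the same starting number, you will count copies that were never there. Such an error can be as large as your whole fivefold excess, so that result would not establish any relic DNA.

In long-amplicon SYBR assays, wells with very little total DNA can amplify much less efficiently than DNA-rich ones, possibly because of adsorption to plastic or a lack of molecular crowding. An 88% standard curve does not exclude this, as its slope can conceal poor amplification within each well.

Put non-target DNA, such as salmon sperm DNA, into the entire master mix at 0.05 ng/µL final. Export the unsubtracted fluorescence, let LinRegPCR estimate baselines, and fit four to six exponential cycles per well. Only when standard and soil efficiencies match should you start interpreting whatever excess remains.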